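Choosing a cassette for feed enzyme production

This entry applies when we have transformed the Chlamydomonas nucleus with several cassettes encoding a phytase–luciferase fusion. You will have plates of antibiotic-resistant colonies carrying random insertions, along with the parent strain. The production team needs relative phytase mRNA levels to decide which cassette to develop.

1. Assay luciferase in equal numbers of clones, initially about 160 per cassette. Anywhere from under 5% to about 80% may express, and often most do not.
2. If positives are scarce, retest each cassette's best five and extract their RNA. In unscreened pools, background can hide mRNA differences even when luciferase differs clearly.
3. Report the fraction expressing separately, because your RT-qPCR ratio describes only top expressers.
4. Confirm that mRNA follows activity and clears parental and no-reverse-transcriptase controls, because evidence for this precaution is limited and labs' findings differ.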